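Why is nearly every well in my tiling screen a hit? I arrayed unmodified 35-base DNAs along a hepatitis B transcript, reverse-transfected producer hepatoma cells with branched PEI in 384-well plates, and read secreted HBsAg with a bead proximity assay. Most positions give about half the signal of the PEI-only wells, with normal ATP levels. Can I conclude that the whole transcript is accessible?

Each well's signal reflects both any targeting and the activity of the PEI-DNA complex itself. With DNA this short, the complex can cut secreted HBsAg by roughly half in healthy cells. PEI-only wells lack that activity, so almost everything looks like a hit.

You cannot infer accessibility yet. Add several non-targeting 35-mers to every plate, keeping backbone, strandedness, dose and polymer ratio identical. Rescore each position as 1 − (well signal/mean non-targeting signal). The background's size is poorly established across lines, so trust your own wells, and retest surviving hits with a different transfection reagent.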